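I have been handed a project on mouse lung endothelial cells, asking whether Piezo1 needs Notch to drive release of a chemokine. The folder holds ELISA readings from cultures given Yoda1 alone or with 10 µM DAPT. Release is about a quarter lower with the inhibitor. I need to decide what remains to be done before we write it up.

That quarter is small enough to come from weaker stimulation, since DAPT can trim Yoda1-evoked calcium entry by roughly 30%. That estimate is thinly supported and comes from human cells, so I need my own. I will record fura-2 responses with matching doses and timing, subtract baselines and Yoda1-free controls, and calculate 1 − (area with inhibitor / area with vehicle). I will also block ADAM10 with 5 µM GI254023X. If it stops Notch1 cleavage, spares calcium and lowers release, the pathway gains support. If only DAPT lowers release, I will suspect calcium.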